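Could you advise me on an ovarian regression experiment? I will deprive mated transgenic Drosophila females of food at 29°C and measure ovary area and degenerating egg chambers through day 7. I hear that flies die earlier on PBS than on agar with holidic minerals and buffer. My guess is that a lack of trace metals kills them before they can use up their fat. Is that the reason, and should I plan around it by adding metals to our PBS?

Missing metals could be the reason, but that has not been shown. It is also possible that the salt load or pH of PBS drives faster fuel use, so dying early does not imply dying with fat left. Adding metals to PBS would stake your day 7 ovaries on a guess.

What you can plan around is the survival difference. In one laboratory genotype at any rate, females at 29°C live longer on the complete mineral agar, up to around ten days.

First, make 2% agar containing the holidic ions, trace metals and acetic acid buffer, taking mineral quantities from the published diet and dropping everything else. As your line may behave differently, try a few vials from one batch against PBS in 2% agar.

Next, keep 15 females per vial at 65% humidity, with transfers every second day and death counts twice daily. To learn whether fuel remains, assay triglyceride and glycogen in flies close to death.

Unless your pilot shows no survival advantage, use mineral agar throughout, and dissect fed females and survivors on days 3, 5 and 7.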